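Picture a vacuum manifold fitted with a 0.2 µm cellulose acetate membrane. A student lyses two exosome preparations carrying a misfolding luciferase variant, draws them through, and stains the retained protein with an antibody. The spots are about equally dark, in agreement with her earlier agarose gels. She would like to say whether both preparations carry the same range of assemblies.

Her filter favors big aggregates and lets small oligomers through, so it shares a blind spot with SDD-AGE. To see them, she should take unlysed vesicles in PBS, balanced for luciferase, and apply 0.005% glutaraldehyde for a quarter of an hour at 37°C. After a Tris quench, SDS-PAGE and western blotting display the linked subunits as rungs she can compare. She also needs vesicles bearing only soluble luciferase, alongside their parent lysate. Why both? The lysate checks for excessive cross-linking, while the vesicles reveal any smear that packaging alone produces.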